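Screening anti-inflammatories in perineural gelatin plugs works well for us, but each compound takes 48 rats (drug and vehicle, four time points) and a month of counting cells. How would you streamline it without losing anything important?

I would screen at one time point, test several compounds against a shared vehicle group, and reserve the full time course for hits. Four compounds at six rats each plus twelve vehicle rats would take 36 animals instead of 192.

1. Choose the time from your existing data. Find the day that best separates active compounds from vehicle, then check whether that day alone would have given the same decisions. If it misses early or late responders, keep two times, which still takes only 72 rats for four compounds.

2. Share controls within each cohort. A good vehicle group size is the treatment group size multiplied by the square root of the number of compounds. They need the same plug and solvent, with vehicle rats on every surgery day. Use historical controls only to monitor drift, and include a known active periodically.

3. Automate the counting. Stain in balanced batches, scan the slides, and use QuPath to measure positive area or cell density in a consistently defined region. Area fraction is often more robust where macrophages overlap. Validate it on 30 to 50 sections you have already counted, covering weak and strong responses, and keep checking about a tenth by eye, blinded.

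4. Count fewer sections if your data allow. Recalculate old results using two, three and four sections per rat, and stop where precision levels off. Keep the nerve and the plug margin separate, since the reaction to gelatin can swamp changes within the nerve.

5. Set the hit threshold beforehand. Make it lenient, such as half the effect of your reference drug, then confirm hits in fresh animals across all four times.

The main thing you risk losing is a compound that speeds resolution or causes late rebound, so include a late time for drugs expected to act on resolution. Bank spare sections for additional markers too. Start with the automation, because you can test it on existing slides this week.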